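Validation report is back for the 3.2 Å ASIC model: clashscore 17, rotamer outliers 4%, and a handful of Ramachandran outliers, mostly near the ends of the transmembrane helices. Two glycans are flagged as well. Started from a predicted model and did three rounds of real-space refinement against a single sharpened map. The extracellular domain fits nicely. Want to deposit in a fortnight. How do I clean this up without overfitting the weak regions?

Rebuild by hand before refining again; a fortnight is enough. Relax the model in ISOLDE to clear clashes and rotamers, using an unsharpened or locally filtered map for the helix ends. Trim residues without backbone density. Check the glycans in Privateer, correct linkages and ring conformations in Coot, and remove unsupported sugars.

Then add hydrogens and refine once in Phenix with secondary structure restraints and the rebuilt model as reference. ISOLDE can export suitable settings. Aim for clashscore below 5 to 8, rotamer outliers below 1%, and no unsupported Ramachandran outliers. If clashes return, lower the map weight.

To test overfitting, perturb coordinates by 0.3 Å, refine against one half-map, and compare model-map FSCs against both halves. A clear gap calls for tighter restraints. Rerun wwPDB validation by day ten.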